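# A Cremophor-based inhibitor stock gives CK2α1 co-crystals where a DMSO stock gives precipitate

When co-crystallizing a protein with an inhibitor, it is natural to add the compound from DMSO and treat the solvent as a minor detail. Yet the stock solvent can decide whether crystals grow at all.

Inhibitor 108600 dissolves in DMSO, but adding that stock to the human CK2α1 catalytic domain in a PEG/ammonium sulfate vapor diffusion drop gives heavy precipitate and no crystals. Added in a mixture of Cremophor EL, ethanol and PEG 400, the same compound gives thin plates that diffract to high resolution, with the inhibitor in the ATP site. The DMSO failure is a qualitative observation and is less certain than the success of the mixture.

The cause isn't established. The inhibitor may leave solution as DMSO is diluted into the drop, although DMSO could instead be precipitating the protein. Cremophor might keep the inhibitor dissolved in micelles, but don't assume that it is the essential ingredient.

For CK2α1 with 108600, use the Cremophor mixture in place of DMSO.

1. Prepare 25% Cremophor EL, 24.5% ethanol, 40% PEG 400 and 5 mM Tris-HCl pH 8.0.
2. Dissolve the inhibitor in this mixture at 10 mM.
3. On a cover slide, mix 1 µl of 10 mg/ml protein with 1 µl of reservoir solution. A reservoir of 21% PEG 5000, 200 mM ammonium sulfate and 100 mM Tris-HCl pH 7.5 works for CK2α1.
4. Add 0.2 µl of inhibitor stock, giving about 0.9 mM in the drop.
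5. Grow the crystals by vapor diffusion at 20 °C, and confirm binding with an omit map.

This recipe is known to work for this protein and inhibitor under these conditions. Whether it carries over to other proteins, ligands, precipitants or temperatures, or to soaking, isn't established. For another protein, use a reservoir suited to it, and keep DMSO wherever it already gives ligand-bound crystals.

To see what is precipitating in your own system, set up one drop with the DMSO ligand stock but no protein, and another with protein and plain DMSO, both at your working volumes. Inspect them at once and the next day, alongside your usual ligand-free drop. Precipitate without protein points to the ligand, while extra precipitate with plain DMSO points to the solvent acting on the protein.

When an inhibitor added from DMSO gives heavy precipitate and no crystals in a similar PEG/salt drop, start by remaking the stock in the Cremophor mixture.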